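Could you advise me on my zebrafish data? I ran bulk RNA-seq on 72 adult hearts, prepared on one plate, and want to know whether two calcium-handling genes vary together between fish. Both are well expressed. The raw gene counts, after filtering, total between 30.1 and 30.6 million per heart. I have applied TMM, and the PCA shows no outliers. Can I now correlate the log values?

Adding a gene-wise depth correction by reflex would complicate this analysis for no gain. Such correction matters when library sizes vary and genes fail to follow them proportionally. One scaling factor per sample then leaves trends that create or hide correlations, even on one plate with a clean PCA.

Your raw totals differ by less than 2%, so there is essentially no depth variation for the two genes to share. Keep TMM, plot one gene's log values against the other's, and report their correlation with a confidence interval, as you intended.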